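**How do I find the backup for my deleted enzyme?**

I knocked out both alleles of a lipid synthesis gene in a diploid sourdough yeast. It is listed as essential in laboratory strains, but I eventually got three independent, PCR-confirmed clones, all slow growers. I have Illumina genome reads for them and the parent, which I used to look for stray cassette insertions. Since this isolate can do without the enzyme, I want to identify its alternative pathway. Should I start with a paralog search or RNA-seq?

**Accepted answer**

Before either, check that your isolate really can do without it. If the parent is heterozygous, editing can leave much of a chromosome homozygous. Should that loss of heterozygosity (LOH) permit survival without the enzyme, every independent clone could carry it and still pass PCR. You would be hunting a backup that doesn't suffice in the parent, using expression data confounded by thousands of newly homozygous variants.

1. Tally your attempts and recovered clones. "Eventually" is a warning, although easy recovery wouldn't clear them.
2. Make sure your parental reads come from the stock you transformed. Also sequence single-allele deletions and other edits made the same way.
3. Do the decisive comparison. At every site heterozygous in the parent, calculate alternate reads / total reads for each strain, and plot this along all chromosomes. LOH appears as a run leaving 0.5 for 0 or 1. Zoom in beside your gene, since tracts can be shorter than a kilobase.
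4. In windows of about 500 bases, calculate copy number as 2 × window depth / median nuclear depth. Two within a tract means copy-neutral LOH, one means a lost copy, and three indicates a gain. Depth alone would miss the first.
5. Line up tract ends and retained haplotypes. Equally frequent LOH in controls points to your procedure. LOH only in nulls, particularly with one shared haplotype, suggests selection, though three clones could match by chance.

If the nulls keep the parent's heterozygosity and show nothing else suspect, the gene is dispensable in your conditions, and the search is justified.

If all have large tracts, you know only that those altered strains live. Shut off a covering copy in cells verified to remain heterozygous, and sequence any survivors. For RNA-seq, pair each null with its own add-back, remembering that rescue speaks only for that background.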